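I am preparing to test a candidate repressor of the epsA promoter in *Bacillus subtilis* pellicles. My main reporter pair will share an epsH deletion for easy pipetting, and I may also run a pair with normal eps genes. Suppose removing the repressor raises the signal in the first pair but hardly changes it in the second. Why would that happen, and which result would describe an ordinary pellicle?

A polysaccharide deletion can change a regulator's apparent effect even when mutant and control both carry it. This is established in static, calcium-supplemented *Vibrio fischeri* ES114, where removing LitR about doubles sypA reporter activity without sypQ and hardly changes it otherwise. Your *Bacillus* promoter needs its own comparison.

Nobody has established the cause. Losing regulator and polysaccharide together might provoke extra transcription, or the sticky mutant's most active cells might escape sampling or lysis. Disagreement alone cannot distinguish these ideas.

Make the second pair part of the plan. Grow all four strains together under pellicle conditions and compare mutant-to-control ratios across biological replicates. If they differ, report both and try collecting whole cultures, with pellicle and wall growth. Break the cells mechanically, confirm lysis, and divide activity by total protein.

If the gap closes from either direction, the routine assay was probably responsible, so take the whole-culture value. If it survives with recovery, lysis and normalisation verified, describe ordinary pellicles using the intact pair.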